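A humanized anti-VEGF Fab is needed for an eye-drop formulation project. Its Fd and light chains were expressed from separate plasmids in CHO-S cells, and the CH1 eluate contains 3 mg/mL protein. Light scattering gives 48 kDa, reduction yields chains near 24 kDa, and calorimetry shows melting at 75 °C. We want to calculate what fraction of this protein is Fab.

Begin with what cells secrete. BiP ordinarily retains Fd until light chain arrives, but some Fd sequences escape as stable, disulfide-linked homodimers. CH1 resin therefore collects F moles of Fab and D moles of Fd dimer. Both have nearly the same size, gel pattern and melting temperature, so those readings barely depend on D and cannot determine it.

Chain composition does depend on D. Each Fab contributes one Fd and one light chain, whereas each homodimer contributes two Fd chains. The molar Fd:light ratio is thus R = (F+2D)/F. Rearranging gives D/F = (R−1)/2, so the dimer fraction is

D/(F+D) = (R−1)/(R+1).

The remainder is Fab. If R were 2, a third of the molecules would be homodimer despite plentiful light chain.

To apply this, first establish the species by non-reduced intact LC-MS. Check Fd–light, Fd–Fd and light–light masses, allowing for modifications and 2 Da lost per disulfide. If only the first two occur, separate the reduced chains, calibrate their molar responses and calculate R.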